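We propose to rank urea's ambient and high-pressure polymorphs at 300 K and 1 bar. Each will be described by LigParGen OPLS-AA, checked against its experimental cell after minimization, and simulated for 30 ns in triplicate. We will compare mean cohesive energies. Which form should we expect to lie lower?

The structures are checked only at the outset, although the claim requires them to last. Early checks overrate survival because slower failures have yet to appear. Damaging variants of essential bacterial genes likewise linger just after editing, probably on spare enzyme capacity, and vanish later. Here, a run labelled "ambient form" could lose that form and still enter your ranking.

Expect the high-pressure start to finish lower, without that ranking the intended polymorphs. LigParGen is effectively a different force field from tabulated OPLS-AA, and its stronger charges probably explain why ambient urea becomes a dense amorphous solid. Neither minimized lengths nor cohesive energy exposes this. Please change models and identify each run's packing after at least 10 ns, with independently scaled axes, before comparing energies, bearing in mind that tabulated OPLS-AA converts the high-pressure form to the ambient one, while GAFF-D3 keeps both but wrongly gives the high-pressure form a slight edge.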